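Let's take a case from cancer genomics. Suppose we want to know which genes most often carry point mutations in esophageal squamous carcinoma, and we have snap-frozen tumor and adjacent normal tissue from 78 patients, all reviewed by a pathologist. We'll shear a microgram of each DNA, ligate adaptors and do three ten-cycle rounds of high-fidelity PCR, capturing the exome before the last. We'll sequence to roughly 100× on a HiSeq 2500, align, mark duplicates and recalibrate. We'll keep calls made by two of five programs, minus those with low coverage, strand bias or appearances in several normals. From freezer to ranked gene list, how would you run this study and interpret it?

Exome sequencing samples many independent DNA molecules at each position. A true somatic mutation appears in a substantial share of tumor fragments and is absent from the matched normal, whereas most copying and reading errors appear in isolated reads.

We might wonder whether thirty PCR cycles would create enough errors to inflate our counts. A microgram contains roughly 300,000 haploid genomes, however, so even after library losses, an early error affects only one of many starting molecules, and duplicate marking collapses its copies. High-fidelity amplification contributes very roughly one error per 10,000 to 100,000 bases, far below the allele fractions we call at 100×. Recurrent machine and alignment artifacts are largely removed by the strand filter and the normals, while requiring two callers trims program-specific mistakes. The few survivors are unlikely to displace genes mutated in many patients.

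We therefore proceed as planned, extracting DNA from the reviewed tissue, processing each pair together, and calling each tumor against its own normal. We annotate the filtered variants and rank genes by the number of patients, out of 78, with a protein-altering point mutation. We expect TP53 to lead by a wide margin, with genes such as NOTCH1 and KMT2D well behind. To identify likely drivers, we also compare each count with that expected from gene length and background mutation rate, since large genes such as TTN collect many real passengers. The leading frequencies are sound estimates of how often those genes are mutated in this cohort.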